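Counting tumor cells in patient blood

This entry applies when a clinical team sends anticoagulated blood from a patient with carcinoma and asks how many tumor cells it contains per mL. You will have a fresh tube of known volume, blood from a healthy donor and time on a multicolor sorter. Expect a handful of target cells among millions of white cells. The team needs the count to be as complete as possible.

1. Stain for EpCAM, viability, nuclei and pooled lineage markers (CD3, CD14, CD16, CD19, CD20, CD56). Omit any lineage marker the tumor expresses, or it will flag your targets.
2. **Read CD45 separately and never exclude on it.** Some real tumor cells carry it, possibly from leukocyte vesicles, so the customary CD45-negative gate undercounts.
3. Gate live, nucleated singlets broadly, because these cells can be leukocyte-sized.
4. Set the EpCAM threshold with fluorescence-minus-one controls and an equal volume of stained donor blood, which also supplies each subset's background.
5. Keep lineage-negative, EpCAM-positive cells both without CD45 (A) and with it (B). Image B, since doublets can mimic it.
6. Collect lineage-positive, EpCAM-positive events apart, because tumor cells may also bear CD3, CD14 or CD16. Evidence here is thin, so image and ideally copy-number profile them to obtain a verified count (C).
7. Report (A + B + C) / mL of blood, plus each subset, because conventional prognostic cutoffs do not transfer to the total. Never estimate B with a fixed factor, as patients differ widely.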